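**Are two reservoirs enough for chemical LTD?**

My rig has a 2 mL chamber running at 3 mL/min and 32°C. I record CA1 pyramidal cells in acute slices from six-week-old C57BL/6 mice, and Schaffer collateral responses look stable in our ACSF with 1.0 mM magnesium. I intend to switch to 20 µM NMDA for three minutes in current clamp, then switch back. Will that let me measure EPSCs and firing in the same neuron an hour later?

**Best answer:** NMDA exposure continues after you close the valve. Even with perfect mixing, the remaining fraction is exp(−flow × time/volume), so your chamber still holds about 5% after two minutes. Drug trapped in the slice probably keeps driving receptors that depolarization has freed from magnesium block. Some neurons never come back, and dropping them may leave you an unusually resistant sample.

Add a third reservoir containing **100 µM APV, and run it for five minutes the moment NMDA delivery finishes**. Prime the tubing and match the delays, because APV arriving early can block induction. Afterward, go back to ACSF. Also raise magnesium to 1.3 mM and add 1 mM sodium ascorbate to all three reservoirs.

You should see a few minutes of spiking, recovery of resting potential and EPSCs roughly 30% smaller at an hour. Interleave equally long APV-only recordings, since spike properties drift anyway.

The cell-health benefits rest on qualitative observations, so log how many neurons fail to repolarize in each group. If that keeps happening, time APV's actual arrival.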